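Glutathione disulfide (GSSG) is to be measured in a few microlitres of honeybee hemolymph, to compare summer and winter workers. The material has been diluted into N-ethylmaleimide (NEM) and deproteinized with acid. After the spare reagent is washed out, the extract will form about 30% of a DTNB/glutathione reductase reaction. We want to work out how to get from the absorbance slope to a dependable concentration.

Remove the NEM with three washes of five volumes of 1-octanol, shaking for two minutes, spinning and discarding the upper layer each time. The reason follows from the rate equation.

In the linear range, the measured slope is v = b + a·k·C. Here b is the blank slope, C is the GSSG concentration, k is the uninhibited response and a is the fraction of activity surviving sample preparation.

Standards in buffer measure k, so using them returns a·C. Identically processed standards measure a·k and give C = (v − b)/(a·k), but the signal above the blank still shrinks with a. We therefore need a close to one.

Washing removes inhibitory NEM, leaving 0.2ⁿ after n octanol rounds, or 0.8% after three. It also leaves dissolved solvent, the probable reason that dichloromethane multiplies a by about one half, and chloroform and ethyl acetate by even smaller factors. Barely soluble octanol multiplies it by about 0.95, without evaporation.

These factors are thinly documented. Estimate a by dividing a processed standard's net slope by that of equally concentrated GSSG in buffer, and check spike recovery in hemolymph.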